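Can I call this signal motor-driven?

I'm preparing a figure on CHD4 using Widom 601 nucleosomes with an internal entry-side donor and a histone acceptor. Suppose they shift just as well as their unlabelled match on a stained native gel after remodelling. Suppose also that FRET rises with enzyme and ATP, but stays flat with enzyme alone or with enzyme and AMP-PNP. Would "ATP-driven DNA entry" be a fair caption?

Yes. That wording would be risky if the entry dye hindered sliding or if binding raised FRET by itself. Both happen with CHD4 on Widom 601 nucleosomes, although experience varies from lab to lab, so the checks on your own construct are what count.

In the case you describe, both are covered. Equal sliding answers the concern about the label, and the flat enzyme-only and AMP-PNP traces show that the rise needs hydrolysis. Read it as movement driven by the motor, and keep your caption.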